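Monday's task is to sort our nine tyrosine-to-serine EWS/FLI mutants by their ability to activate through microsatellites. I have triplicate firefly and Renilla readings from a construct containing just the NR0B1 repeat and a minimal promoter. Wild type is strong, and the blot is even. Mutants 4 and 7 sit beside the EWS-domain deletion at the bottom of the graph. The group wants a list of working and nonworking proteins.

Most people would cross off 4 and 7 and pursue the rest. I can't, because a mutant that barely moves the lone repeat may reach wild-type levels on the full promoter and still rescue some cellular targets. I'll run all nine on both the current construct and 1.6 kb of native NR0B1 promoter with the identical repeat, scoring each against wild type separately. If 4 or 7 responds there, I'll write "context-dependent". There is only one mutant's worth of precedent, so I'll check both by knockdown and rescue whichever way they read.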